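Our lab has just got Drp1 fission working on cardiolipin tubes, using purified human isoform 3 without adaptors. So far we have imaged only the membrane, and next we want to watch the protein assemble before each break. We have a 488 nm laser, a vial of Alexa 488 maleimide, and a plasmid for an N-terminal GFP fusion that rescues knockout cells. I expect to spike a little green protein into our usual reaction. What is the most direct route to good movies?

Test any green Drp1 by itself for membrane binding and lipid-stimulated GTPase activity before you spike it in. Your usual reaction could keep cutting with a dead probe in it, giving movies that miss active assemblies. Cell rescue does not settle the matter either, since adaptors may help a defective fusion.

1. Widen your choices. Make a monomeric EGFP fusion at each end, because both impair Drp1 and labs dispute which does less harm. The N-terminal version may not bind at all, and the C-terminal one may be poorly soluble. BODIPY-FL iodoacetamide can conserve stimulation, but it may cause aggregation and severing remains unshown. Your Alexa dye, at tenfold excess for an hour at room temperature, practically wipes out stimulation. Gentler or site-specific labeling is acceptable if it passes steps 3 and 4.

2. Make sure each preparation is soluble and free of aggregates.

3. Run malachite green assays on each pure probe and on wild type. Use 1 µM protein, 1 mM GTP, 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂ at 37 °C. Divide the rate with 100 µM lipid (100 nm liposomes, 25:75 cardiolipin:DOPC) by the lipid-free rate. Drop anything scoring near one, and look at the absolute rates too.

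4. Give the pure probe ten minutes on tubes, rinse, and confirm that it has bound.

5. Take a successful probe to the microscope, keeping that buffer and 1 mM GTP but working at 25 °C on 25 mol% cardiolipin tubes. The C-terminal fusion and unlabeled Drp1 at 0.5 µM apiece is one recipe that works, though it may not be the best.

6. Score the fraction of tubes severed in the membrane channel against unlabeled protein at equal radii, and decrease the probe's share if it lags. Check first that your tubes have at least about 20 mol% cardiolipin and are narrow enough, since fission falls off above a 200 nm radius and ceases above 250 nm.

These probes have behaved differently in different hands, so let your own measurements decide.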